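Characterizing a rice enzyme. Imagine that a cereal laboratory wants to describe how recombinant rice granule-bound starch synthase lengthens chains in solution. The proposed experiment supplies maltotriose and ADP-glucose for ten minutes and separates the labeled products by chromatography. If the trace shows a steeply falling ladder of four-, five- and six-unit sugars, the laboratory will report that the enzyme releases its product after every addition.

That ladder describes only short chains. A granule-bound synthase can change behavior at seven to eight units, which is a reason to check the rice enzyme. Continue until products pass seven units, and measure rates on each available length. Compare the profiles, at equal glucose incorporation, with single-addition predictions from those rates. Before attributing any tail to retention, run an eight-unit acceptor at several low conversions, subtract starting impurities, and extrapolate the multiply extended fraction of products to zero conversion. A clearly positive limit supports processivity. If it approaches zero, report that length as distributive.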